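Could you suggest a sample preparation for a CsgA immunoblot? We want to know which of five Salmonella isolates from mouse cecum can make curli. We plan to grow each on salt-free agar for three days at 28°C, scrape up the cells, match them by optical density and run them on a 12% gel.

Any assay that relies on a chemical reaching its target can give false negatives when something lies in between. Hormone conjugates sprayed on sterile plants, for instance, can fail to restore fertility despite being active, possibly because closed buds keep them out.

Your mention of cecum raises that worry, since curli in gut tissue can stay in the well after one formic acid treatment, perhaps sheltered by debris, and calls for three rounds. But your fibers will form on agar. These are cultured bacteria, whatever their origin, and one round usually suffices.

Use the ordinary preparation. Disperse the pellet in 90% formic acid once, freeze and lyophilize. Resuspend in SDS sample buffer, load promptly, and look for CsgA at 15–17 kDa.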